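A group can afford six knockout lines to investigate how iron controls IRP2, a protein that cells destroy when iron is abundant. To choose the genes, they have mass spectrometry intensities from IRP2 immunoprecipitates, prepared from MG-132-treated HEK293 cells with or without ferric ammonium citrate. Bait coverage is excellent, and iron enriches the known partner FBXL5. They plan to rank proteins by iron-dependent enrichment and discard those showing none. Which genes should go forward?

Partner signal is roughly proportional to recovered bait multiplied by the fraction carrying that partner. Thus R = (partner − background)/bait tracks binding, and R(iron)/R(untreated) gives the ranking.

Division corrects for the bait that MG-132 saves. However, the drug may also lower one partner's bound fraction while raising another's, which neither division nor good FBXL5 recovery reveals. A worthwhile gene could therefore be discarded.

Rank instead from a short, inhibitor-free iron treatment. Because this drug effect is sparsely documented, check it with parallel inhibited samples before eliminating candidates and ordering knockouts.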